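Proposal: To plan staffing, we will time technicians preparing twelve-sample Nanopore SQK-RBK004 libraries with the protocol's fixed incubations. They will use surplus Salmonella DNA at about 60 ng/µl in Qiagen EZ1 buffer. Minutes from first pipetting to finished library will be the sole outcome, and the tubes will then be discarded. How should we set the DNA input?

Review: A large share of each reaction would be extraction liquid, which raises the possibility that something carried with the sample will hamper an enzyme. Indeed, EZ1 eluate above 2 µl reportedly inhibits this preparation, possibly through sodium azide. Laboratories that want genomes should cap the volume, even at the expense of mass.

For that inhibition to mislead anyone, however, the outcome must depend on library quality. These libraries will never be sequenced, and a fixed incubation takes equally long whether the transposase works well or badly. Use the ordinary calculation: 400 ng requires 6.7 µl of extract, plus 0.8 µl of water. Then time the protocol as written.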